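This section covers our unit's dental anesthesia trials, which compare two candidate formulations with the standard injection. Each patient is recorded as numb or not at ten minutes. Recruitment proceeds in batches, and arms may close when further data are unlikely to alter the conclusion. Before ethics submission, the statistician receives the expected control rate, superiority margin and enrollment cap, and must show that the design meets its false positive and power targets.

Early response proportions are noisy, and a closed arm's estimate never changes. This is the presumed, unverified reason that expected-loss dropping can inflate familywise error even at fixed enrollment with an unchanged final rule.

1. Model each arm as Beta(1 + responses, 1 + failures). Continue the arms whose next batch gives the greatest expected gain in the probability of correctly naming the superior formulations, because this minimizes expected loss.
2. Simulate one analysis at the cap. Adjust size or margin until power passes with type I error left over, since dropping needs that allowance.
3. Enable dropping at fixed enrollment under the null. Grow the first stage in one-batch increments until familywise error passes. This matters most, because it steadies estimates before any arm closes.
4. Verify power under the alternative. Log stagewise gains and best decisions in both scenarios to permit replay.
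5. Only now consider stopping when the gain is at most a threshold. Replay a grid and take the largest threshold passing both targets, as it saves the most patients.
6. Validate with fresh simulations, because tuned results can be optimistic.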